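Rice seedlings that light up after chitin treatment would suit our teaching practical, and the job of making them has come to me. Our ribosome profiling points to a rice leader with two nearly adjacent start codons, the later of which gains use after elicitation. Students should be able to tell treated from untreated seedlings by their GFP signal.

Above all, I must pair a strong first-start context (adenine-rich, purine at −3) with roughly 15 extra nucleotides between the starts. I will keep the whole leader, start GFP at the second, and make the gap a nonmultiple of three. Changing the frame alone lets ribosomes that overshoot light up my controls, and adding just context or just spacer may still leave a glow. Elicitation can bypass even a strengthened start. Since I am borrowing from a single leader's behavior, I will blot treated and untreated rice before class.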